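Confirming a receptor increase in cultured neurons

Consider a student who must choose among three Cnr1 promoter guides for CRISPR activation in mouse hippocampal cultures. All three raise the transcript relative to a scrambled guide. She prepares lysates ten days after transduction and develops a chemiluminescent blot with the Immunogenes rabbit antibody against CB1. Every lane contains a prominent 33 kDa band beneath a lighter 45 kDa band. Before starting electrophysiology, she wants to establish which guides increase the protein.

Her most consequential decision is which band to measure. Effective activation typically strengthens the ~45 kDa signal about two- to fivefold and leaves the ~33 kDa signal near baseline. Judged by the prominent band, all three guides could appear useless. Adding the bands helps little, because a fourfold rise in one tenth of the signal increases the total by just 30%. Knockout validation offers no protection, as a band can require a gene without responding to additional transcript.

She should name the upper band as her endpoint in advance and use serially diluted lysate to find a linear exposure for each band. She then calculates, separately for each:

Fold change = loading-normalized signal ÷ mean normalized signal of that band in scrambled controls.

Both values belong in her report, labeled by apparent mass because the bands' identities are unknown. They need not be proportional to the mRNA increase.

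This behavior may not be universal, and experience differs among laboratories. Anyone relying on it should confirm it in independent cultures and with a second antibody or functional assay.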